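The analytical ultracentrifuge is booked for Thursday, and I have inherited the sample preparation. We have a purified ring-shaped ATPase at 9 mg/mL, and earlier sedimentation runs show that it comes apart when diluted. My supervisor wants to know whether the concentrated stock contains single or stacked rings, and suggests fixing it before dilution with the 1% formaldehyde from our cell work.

Sedimentation reports whatever particles fixation leaves behind, and 1% formaldehyde can clump purified proteins or wreck their assemblies within 10 minutes. I could mistake clumps for stacks. I will instead give the stock 30 minutes with fresh 1 mM BS³, amine-free at pH 7.4, then quench with 50 mM Tris, pH 8. X-ray scattering profiles typically withstand an hour in 1-10 mM BS³, against roughly 20 minutes in 0.1% formaldehyde. That is established for few proteins, so I will compare scattering from treated and untreated stock before trusting the run.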